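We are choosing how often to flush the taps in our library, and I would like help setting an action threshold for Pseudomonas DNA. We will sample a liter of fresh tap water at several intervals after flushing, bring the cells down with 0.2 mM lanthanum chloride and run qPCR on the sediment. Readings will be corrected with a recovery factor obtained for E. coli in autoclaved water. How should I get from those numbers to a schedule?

Fix the capture step first, or falsely low counts could make you flush too rarely. Lanthanum alone can fail completely in unautoclaved tap water. Add sodium bicarbonate to 20 mM (1.68 g/L) beforehand, because tuning pH between 7 and 9 will not work.

Discard the E. coli factor, since the improvement is species dependent and only lightly tested. Spike Pseudomonas into fresh library water, check that over 60% of the target ends up in the sediment, and measure overall recovery against a directly extracted spike. Then schedule flushing before the corrected counts reach your chosen limit.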